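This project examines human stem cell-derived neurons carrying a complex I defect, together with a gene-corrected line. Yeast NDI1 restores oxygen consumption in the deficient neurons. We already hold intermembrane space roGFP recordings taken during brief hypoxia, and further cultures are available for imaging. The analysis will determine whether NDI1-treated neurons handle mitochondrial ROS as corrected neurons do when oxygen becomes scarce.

The primary outcome will be the hypoxic change in matrix roGFP. NDI1 faces the matrix, where it may leak electrons when low oxygen causes reduced ubiquinone to accumulate. Because peroxide can spread outward, our existing recordings could look normal despite a different source. They will serve as a secondary outcome.

1. We will express the matrix probe in deficient and corrected neurons, each with and without NDI1. Corrected neurons without NDI1 will be the reference. Those with NDI1 will form a treatment group, since intact complex I may not prevent its effect.

2. We will use constructs lacking a GFP reporter, whose fluorescence would contaminate the ratio.

3. Each neuron will be imaged continuously through baseline, acute hypoxia and reoxygenation. We will confirm recovery and then apply 0.1 mM hydrogen peroxide to verify probe responsiveness.

4. We will subtract background at both excitation wavelengths and calculate R = F400/F484. The response will be ΔR = R(hypoxia) − R(baseline), read before oxygen is restored. Positive values will denote oxidation.

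5. We will compare the sign of ΔR across the four groups before comparing magnitudes. Pilot recordings will supply the effect size and variability needed to choose the number of independent cultures.

6. Sister cultures will undergo NADH autofluorescence imaging with 1 µM rotenone. If rotenone raises NADH and prevents a further hypoxic rise, we will attribute the response to complex I. Little drug effect and a persisting rise will implicate NDI1. We will also compare rates of rise, which NDI1 may change.

A reversible matrix increase confined to NDI1 groups will be reported as altered ROS compartmentalization, however normal the intermembrane space appears. It will not prove that NDI1 itself produces the ROS or that ROS drives recovery.

The expected reversal comes from limited evidence in mouse glomus cells, whose mitochondria are unusually oxygen-sensitive. We will therefore use two-sided tests and establish the direction in neurons independently.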